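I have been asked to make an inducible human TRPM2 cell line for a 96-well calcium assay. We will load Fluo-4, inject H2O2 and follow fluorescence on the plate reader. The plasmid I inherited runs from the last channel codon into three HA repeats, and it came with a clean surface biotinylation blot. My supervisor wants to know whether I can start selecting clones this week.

I need to fix the plasmid first. With triple HA on its C-terminus, human TRPM2 hardly responds to H2O2 and gives much smaller ADP-ribose currents. It still travels to the membrane, so that clean blot tells me little about activity. I could spend weeks selecting clones that all carry an impaired channel. The tag probably disturbs the neighboring NUDT9H domain, which is needed for gating.

I will put a stop codon right after the first HA repeat, since keeping just one largely restores function. Sequencing must show an in-frame junction and both spare repeats beyond the stop. A flexible linker is tempting, but that remedy is untested.

The support for one copy is fairly thin, so I will run transient transfections on one plate: single HA, untagged and mock, each with H2O2 or buffer. I will start selection if the tagged response approaches the untagged one and clearly exceeds mock.

I also need to repeat the surface blot. If one epitope gives a faint band, I will load more protein or optimize detection.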